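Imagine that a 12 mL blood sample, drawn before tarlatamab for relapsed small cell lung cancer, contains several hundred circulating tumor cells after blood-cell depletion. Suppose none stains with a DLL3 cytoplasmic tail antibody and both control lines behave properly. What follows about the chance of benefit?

Staining requires a recognizable tail, whereas tarlatamab binding requires the extracellular domain. Zero staining therefore cannot establish zero target, however many cells you count. Low scorers progress about three quarters of the time, but such a tumor can respond.

If it did, I would favor altered splicing that hides the tail epitope and preserves the drug's site. Negative extracellular staining with DLL3-positive tissue would persuade me that the blood cells were simply unrepresentative.

Call the score unfavorable, report "cytoplasmic epitope not detected", and stain split aliquots for both domains, with controls, before declaring the target absent.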